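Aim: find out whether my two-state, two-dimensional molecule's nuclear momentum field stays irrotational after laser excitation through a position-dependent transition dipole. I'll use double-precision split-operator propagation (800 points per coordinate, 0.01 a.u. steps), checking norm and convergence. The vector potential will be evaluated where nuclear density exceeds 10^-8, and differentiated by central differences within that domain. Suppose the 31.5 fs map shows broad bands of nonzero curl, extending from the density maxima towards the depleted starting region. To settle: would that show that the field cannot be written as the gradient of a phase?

Let's write the momentum field as w₁∇S₁ + w₂∇S₂, where the w's are local state populations and the S's are their phases. Its curl is ∇w₂ × ∇(S₂ − S₁), so it can be nonzero wherever population and relative phase vary in different directions. The vector potential differs from this field only by a gradient, so it has the same curl.

Could dividing by a small density amplify noise? We reach 31.5 fs, about 1,300 a.u., in 130,000 steps. Accumulated relative roundoff is roughly 10⁻¹⁴ to 10⁻¹¹, against amplitudes of at least 10⁻⁴ inside our cutoff. That leaves ample margin, especially near the density maxima.

Could central differences manufacture curl? Their relative error is roughly (kΔx)²/6, or about 0.4% for a feature spanning 40 points per wavelength. Sharp structure near nodes or the mask edge could give narrow artefacts, but these would change with grid spacing. They are a poor explanation for broad, converged bands running through well-populated regions.

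So yes, those bands would show that the field is not irrotational and cannot be written as the gradient of a single phase there. No gauge choice can remove that curl.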